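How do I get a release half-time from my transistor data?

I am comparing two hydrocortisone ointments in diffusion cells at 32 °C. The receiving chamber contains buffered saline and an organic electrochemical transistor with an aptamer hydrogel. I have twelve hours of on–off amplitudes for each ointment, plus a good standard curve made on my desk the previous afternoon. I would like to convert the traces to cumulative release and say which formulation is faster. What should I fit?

Before fitting any kinetics, establish the size and direction of the sensor's response at 32 °C. Your desk curve may not apply. Temperature appears to change the unbound aptamer's shape, so binding can compact the layer at one temperature, extend it at another, and barely alter it in between. Release could then look absent or negative. Subtracting a warm blank will not repair a reversed slope.

1. Prepare at least three aptamer gels and nonspecific DNA controls with matching loading, in your receiving buffer.
2. Control the gel temperature at 21, 25, 32 and 35 °C in turn, including your desk temperature if it differs.
3. At each setting, repeat drug-free readings until the amplitude ΔV₀ is steady. Add ascending hydrocortisone concentrations, waiting 15 minutes each time.
4. Calculate R = ΔV − ΔV₀ and keep its sign.
5. Where R clearly exceeds the controls, fit R = Rmax·c/(KD + c), with c the free drug concentration. The sign of Rmax gives the polarity, and KD is only apparent.
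6. Add temperatures around any null or reversal. Transfer curve shifts should agree with the amplitudes, and non-faradaic impedance should show the capacitance change reversing with the signal. At a null, calorimetry tells you whether binding persists.
7. If the response is strong and consistent around 32 °C, convert your traces using that temperature's blank and c = KD·R/(Rmax − R), avoiding readings near saturation. Otherwise, repeat the runs with another aptamer screened this way, or measure withdrawn samples on a sensor thermostatted away from the null.
8. Multiply concentration by chamber volume, correct for withdrawals, and find when half the loaded dose has been released. If that never happens, report a lower bound.

Do not dismiss the signal because hydrocortisone is uncharged. Dilute aptamer gels can respond in physiological salt, evidently through capacitance. The evidence covers just two aptamers on one platform, and yours may never reverse, which this series will check.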